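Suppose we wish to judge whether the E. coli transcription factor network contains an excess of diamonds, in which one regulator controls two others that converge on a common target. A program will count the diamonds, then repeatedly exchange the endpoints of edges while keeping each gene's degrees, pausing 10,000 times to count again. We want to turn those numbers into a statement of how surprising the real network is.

Let X be the diamond count in a sampled network and x the real count. A run estimates p as the fraction of its N samples with X ≥ x, or extrapolates it from z = (x − m)/s, using the sample mean m and standard deviation s.

For independent samples, the error in m is about s/√N. But each switched network inherits edges from the last, and positive correlation makes the error larger. Since a normal tail falls roughly as exp(−z²/2), modest errors in a large z become enormous factors in p. This probably explains why, in this network under NetMODE's schedule, runs of 10,000 can give one subgraph extrapolated p-values many orders of magnitude apart. Separately seeded runs display that variation directly.

Now define concentration as C = X/T, where T totals the connected four-node subgraphs. Fixing degrees does not fix T. If X rises by 10% and T by 20%, C falls, so the two statistics can order networks differently.

We therefore make four runs of 10,000, test both X and C in each, and report the diamond's two labeled p-value ranges.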